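Can a treatment appear to work without doing anything? In the developing wings of fruit flies, patches of slow-growing cells occupy more space in females than in males. The reason is unknown, but the consequence is simple: if the treated sample contains more females, the cells seem to have been rescued. Any comparison absorbs the differences between subgroups when their proportions change.

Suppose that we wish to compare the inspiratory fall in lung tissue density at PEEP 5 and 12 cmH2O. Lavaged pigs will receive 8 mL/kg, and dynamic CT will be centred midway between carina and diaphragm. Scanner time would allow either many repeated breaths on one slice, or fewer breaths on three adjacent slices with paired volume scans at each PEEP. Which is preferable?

The subgroups here are layers of lung. Inspiration shifts them caudally, raising the share of cranial tissue in the slice. Chance imbalances of sex shrink as more larvae are collected, but this imbalance recurs with every breath, so repetition cannot help.

Its direction has to be measured. In pigs, density at this level can rise about 3 HU/mm towards the hila, so the entering tissue conceals part of the fall and the reading is conservative. If movement differs between PEEP settings, so will the amount concealed.

Choose the second design, which also checks a gradient on which laboratories disagree. At each PEEP, obtain the cranial gradient from the three inspiratory slices and the caudal displacement by registering the volumes. Subtract their product from the observed change. At 3 HU/mm, identical tissue changes of −90 HU would read −75 with 5 mm of movement and −84 with 2 mm, a spurious PEEP effect of 9 HU. The correction lacks direct validation, so confirm it by tracking tissue in the volume scans.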